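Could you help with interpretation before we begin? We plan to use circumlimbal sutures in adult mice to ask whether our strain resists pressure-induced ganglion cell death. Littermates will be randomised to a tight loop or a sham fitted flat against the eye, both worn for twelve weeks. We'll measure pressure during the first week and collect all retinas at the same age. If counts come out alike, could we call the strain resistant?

Age-related cell loss is what many would ask about first, but littermates collected at one age take care of that. My concern is that your sole reference group wears a device long after you stop checking what it does. When a comparator inflicts some of the same injury, real damage drops out of the difference. Mice lacking one copy of the cilium gene Ift88 illustrate this: their muscle repair can already be impaired, so using them as controls understates the cost of losing both.

Your flat loop may be such a halfway condition. In rats, including adults, it can leave pressure normal initially and then raise it persistently within three to five weeks, apparently by tightening. In mice this is only a suspicion, but your schedule would miss it. Matching counts could mean two injured groups, so they would not demonstrate resistance.

To find out, pilot flat loops, very loose loops and unsutured mice, with weekly awake pressures for at least five weeks and preferably all twelve. If the problem carries over, the flat group should drift above the unsutured one. Plan on the loose version for your shams, with gaps visible above the conjunctiva after knotting, and keep monitoring weekly. Fix an acceptance rule first. For rats, at least 80% of readings below 20 mmHg is workable, but choose your cutoff from your own mouse baselines.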